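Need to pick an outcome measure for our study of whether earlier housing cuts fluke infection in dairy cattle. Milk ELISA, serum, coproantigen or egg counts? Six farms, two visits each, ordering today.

I'd order the coproantigen ELISA and run it on individual animals. It measures current infection, turns positive about six to eight weeks after infection, and clears within a few weeks of successful treatment. Antibodies persist for months even after cure, so they could hide a real benefit in previously exposed cows.

- Favour youngstock or animals effectively treated before turnout. Untreated cows can apparently carry flukes from their heifer grazing for years, so a positive on any of these tests may predate this season.
- Make the first visit at the early housing date, before the groups' exposure diverges. Make the second 10 to 12 weeks after the late group comes in, sampling both groups together so that their last infections have had time to show.
- Follow the same tagged animals, with 40 to 50 per farm as a starting budget. That is 480 to 600 tests, plus about 15% for controls and repeats. Check samples per kit, as some formats use two wells each.
- Collect about 30 g of rectal faeces, freeze two aliquots at minus 20°C, and run each animal's pair on one plate.
- Use positivity at the second visit, adjusted for baseline and farm, as the primary outcome. Fix the cutoff beforehand and keep the continuous readings, because light infections often sit near it.

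Serum ELISA is the better choice if you are studying first-season heifers that start seronegative, since it detects infection within two to four weeks. Individual milk ELISA is the economical option if handling is the constraint, but it shares the problem of antibody persistence, and bulk milk would give you only six observations per visit. Egg counts miss many light infections, though sedimenting 10 g of unfrozen faeces is a useful secondary check.

If you can, randomise housing date within each farm, because three farms against three will tell you little whichever assay you use. Check last year's bulk milk or liver reports to make sure there is enough fluke to show a difference, though neither identifies which fields transmit it. Arrange for routine flukicide dosing to follow the second visit where welfare allows, or it could erase your effect.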